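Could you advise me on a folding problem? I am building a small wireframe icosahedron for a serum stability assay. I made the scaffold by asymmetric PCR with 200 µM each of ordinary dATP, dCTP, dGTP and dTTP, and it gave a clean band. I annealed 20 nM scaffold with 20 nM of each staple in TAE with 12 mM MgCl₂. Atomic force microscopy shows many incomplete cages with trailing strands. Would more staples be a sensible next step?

Yes, add more staples. They are unlikely to help when a scaffold has been made with too much α-thio-dNTP, around 35% or above, because the modification itself then impairs folding. Your PCR contained only ordinary nucleotides, so that cause is absent. At your one-to-one ratio, small concentration errors can leave some staples in short supply. Keep the scaffold at 20 nM, raise each staple to 200 nM, and anneal again in the same buffer. Then confirm by gel and microscopy that the cages are complete before starting the serum assay.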